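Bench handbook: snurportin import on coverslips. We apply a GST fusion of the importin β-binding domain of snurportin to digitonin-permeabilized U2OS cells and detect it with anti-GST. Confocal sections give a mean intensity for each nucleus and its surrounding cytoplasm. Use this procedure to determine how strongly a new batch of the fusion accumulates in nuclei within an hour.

The cytoplasm in these cells is a mesh of remnants to which GST fusions can stick, making good import look poor in plain buffer.

1. Make the transport buffer 0.01% in Triton X-100 to limit sticking. Use an intermediate dilution, because overdosing opens nuclei.
2. Add 1 µM fusion, 1 µM importin β1, 1 µM NTF2, 2 µM Ran and an energy-regenerating system. This cargo needs no importin α.
3. Incubate washed cells for an hour at room temperature, rinse, fix and measure at least 30, since cells vary.
4. Stain a parallel coverslip for PARP without further detergent. Blank nuclei show antibody exclusion, provided a 0.25% Triton control stains. Check cargo-sized dextran too, as antibodies miss smaller leaks.
5. Confirm receptor and energy dependence, and retention without export factors, to establish real transport.
6. Image Triton, 1% BSA and unblocked samples identically, because the benefit has not been quantified. Keep the cleanest intact condition. Do not switch to 0.1% BSA as a precaution, since even 1% may leave slightly more background.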